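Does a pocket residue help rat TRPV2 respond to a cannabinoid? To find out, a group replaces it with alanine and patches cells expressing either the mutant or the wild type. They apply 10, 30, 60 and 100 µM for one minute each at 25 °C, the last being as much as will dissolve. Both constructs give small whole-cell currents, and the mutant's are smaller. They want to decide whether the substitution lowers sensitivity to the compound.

Prime each cell once with heat, then collect the whole concentration series at 42 °C before comparing the constructs.

**Question 1. Why are both temperature steps needed?**

Unprimed channels barely respond to a weak agonist, and the dose cannot go higher. Heat activation sensitizes them, yet back at 25 °C their currents can keep growing for minutes. A mutant that merely responds more slowly could then appear less sensitive. Keeping primed channels at 42 °C helps bring steady state within reach.

**Question 2. How should each recording run?**

Prepare calcium-free solutions containing 5 mM EGTA in the bath and 10 mM in the pipette. Take only one cell from each coverslip, because heat reaches the others. Break in at 25 °C and clamp at −70 mV. With no agonist present, heat at 5 °C/s to about 60 °C, watching for a sharp inward current near 55 °C in the wild type.

Lower the perfusate to 42 °C and leave it there. Switch the holding potential to 0 mV, and sweep from −100 to +100 mV at 0.4 V/s once per second. Obtain a steady baseline, then work upward through the four concentrations, letting each response flatten. Add concentrations where the response changes most. Give vehicle and untransfected controls the same heating to expose drift and leak.

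**Question 3. When can the group conclude that sensitivity has changed?**

They should subtract the primed 42 °C baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient, separately at −100 and +100 mV. A curve still rising steeply at 100 µM leaves its EC50 unresolved.

They must also check each construct's heat threshold and standing current at 42 °C, since a mutation can change either. If those are comparable, a reproducibly higher EC50 supports lower apparent sensitivity under these conditions. The procedure has had little testing, so they should inspect every trace for true plateaus.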